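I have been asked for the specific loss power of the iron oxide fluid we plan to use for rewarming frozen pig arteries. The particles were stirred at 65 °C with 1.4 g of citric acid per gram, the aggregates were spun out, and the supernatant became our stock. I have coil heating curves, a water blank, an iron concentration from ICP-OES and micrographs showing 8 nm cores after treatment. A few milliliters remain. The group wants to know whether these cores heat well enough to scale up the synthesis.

The watts are easy, but which grams do I divide by? Warm, concentrated citric acid can etch the cores into iron complexes and fragments below about 3 nm. Those stay in the supernatant, where ICP counts them, yet they barely heat. They could hold about half the iron, so I might reject good cores by understating their specific loss power (SLP) twofold. I need the magnetic oxide mass in the finished stock.

I will seal a known volume in a magnetometer holder, freeze it at 250 K and record moment against field up to about 5 T. After subtracting the diamagnetism of the water and holder, I will fit the linear high-field region and extrapolate to zero field. That intercept is the spontaneous moment, m₀. The reading at 5 T would include the paramagnetic iron I want to exclude.

The oxide concentration is then c = m₀/(σ × aliquot volume), which SI inputs give in kg/m³, the same as mg/mL. For bare 8 nm cores, a specific magnetization σ of about 50 A·m²/kg is reasonable. A bulk value would inflate my answer.

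Heating power, P, is the sample's heat capacity times dT/dt, corrected for the blank and heat loss. Then SLP = P/(c × heated volume), with that mass in grams.

The ICP result becomes my cross-check through the magnetic fraction, F = 0.70c/(total iron concentration). A citrate-free dispersion of these particles should give nearly one, and otherwise I must revisit σ and the calibrations. If the stock's F is low, I should also see a positive high-field slope and a low-temperature upturn in field-cooled magnetization.

I will report SLP with σ, F, field amplitude and frequency, propagating the uncertainty in σ. Etching depends on the preparation, so the scaled-up batch will need its own measurement.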